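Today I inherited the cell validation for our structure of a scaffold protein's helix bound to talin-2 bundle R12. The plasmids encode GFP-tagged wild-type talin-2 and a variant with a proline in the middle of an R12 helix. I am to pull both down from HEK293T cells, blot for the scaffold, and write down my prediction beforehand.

R12 helps hold talin closed, so unfolding it could uncover similar bundles. Below saturation, each site contributes roughly its accessible fraction divided by its dissociation constant, and newly exposed sites could outweigh the lost one. If wild-type is mostly closed and other bundles recognise the helix, I therefore expect the mutant to recover more scaffold. I cannot predict how much, and the mechanism is unproven. I will normalise to captured bait, test other bundles as short fragments, and check that deleting the scaffold's helix removes any gain before doubting our structure.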